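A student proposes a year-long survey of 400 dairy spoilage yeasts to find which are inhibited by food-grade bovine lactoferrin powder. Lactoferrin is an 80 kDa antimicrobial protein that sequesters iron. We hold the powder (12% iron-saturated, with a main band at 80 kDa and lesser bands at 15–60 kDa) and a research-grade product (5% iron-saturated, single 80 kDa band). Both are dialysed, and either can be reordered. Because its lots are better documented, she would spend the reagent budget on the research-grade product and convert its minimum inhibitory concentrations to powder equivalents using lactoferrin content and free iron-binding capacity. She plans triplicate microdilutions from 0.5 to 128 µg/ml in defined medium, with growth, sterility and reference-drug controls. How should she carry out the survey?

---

The conversion works only if intact lactoferrin accounts for the powder's activity, so the choice of reagent depends on whether anything else in the powder could inhibit a yeast.

The difference in iron saturation is a small matter. The products have 88% and 95% of their sites free, a gap that is easily corrected and far below one twofold dilution. Salts, citrate and other small additives could inhibit growth, but dialysis should have largely removed them. Defined medium keeps the iron supply consistent.

The bands at 15–60 kDa cannot be dismissed in that way. They survived dialysis and appear only in the powder. From what is known of milk proteins, they could be lactoferrin fragments, some of which attack membranes more strongly than the parent, or basic proteins that purify alongside it, such as angiogenin and other ribonucleases. The gel does not identify them, but a potent minor component could supply much of the antifungal effect, alone or with lactoferrin.

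Inhibition by such a component would look just like inhibition by lactoferrin in a well of powder. Her design would never expose the difference, because the component would be absent from every plate. She could get tight triplicates and perfect controls while calling many yeasts resistant that the powder inhibits. Nor would a conversion factor repair this, since different species may respond to different components.

I cannot tell whether those bands are active, but I am confident that a year's work should not depend on their being inert. Better documentation does not compensate for testing a different material, especially when the powder can be reordered.

She should buy enough of one powder lot for all 400 yeasts and run her planned microdilutions and controls on that, reporting the results directly as powder concentrations. In the first batch, she should test about a dozen diverse isolates alongside the research-grade material already in hand. Agreement would support attributing the effect to lactoferrin, while consistent fourfold or greater differences would caution against it. Either way, the survey continues with the food-grade powder.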